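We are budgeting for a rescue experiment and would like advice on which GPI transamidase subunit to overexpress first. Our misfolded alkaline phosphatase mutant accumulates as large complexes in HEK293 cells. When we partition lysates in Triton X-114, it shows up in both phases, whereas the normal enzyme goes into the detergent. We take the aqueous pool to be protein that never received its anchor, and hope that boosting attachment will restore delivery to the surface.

Before ordering constructs, establish that attachment needs rescuing. Aggregation can hold anchored protein in the aqueous phase, apparently by shielding the lipid.

Treat 120 µL of unfractionated lysate in 2% Triton X-114 with an equal volume of 6 M guanidine hydrochloride (45 minutes, room temperature). Treating only the detergent fraction would skip the very pool you care about. Dilute with 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 in PBS, then separate at 37°C. Save the entire aqueous layer for blotting.

Next, confirm the anchor with the phospholipase PIPLC. It can fail in the remaining 0.5 M guanidine, so bring the 50 µL detergent layer to 600 µL with the 0.1% buffer and chill until clear. Give paired samples 8 U or no enzyme for 2.5 hours at room temperature, then repartition.

If denaturation empties the aqueous pool and PIPLC depletes the detergent band, your reason for overexpressing transamidase disappears. This qualitative approach rests on limited prion protein work, so verify cleavage of an endogenous anchored protein alongside.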